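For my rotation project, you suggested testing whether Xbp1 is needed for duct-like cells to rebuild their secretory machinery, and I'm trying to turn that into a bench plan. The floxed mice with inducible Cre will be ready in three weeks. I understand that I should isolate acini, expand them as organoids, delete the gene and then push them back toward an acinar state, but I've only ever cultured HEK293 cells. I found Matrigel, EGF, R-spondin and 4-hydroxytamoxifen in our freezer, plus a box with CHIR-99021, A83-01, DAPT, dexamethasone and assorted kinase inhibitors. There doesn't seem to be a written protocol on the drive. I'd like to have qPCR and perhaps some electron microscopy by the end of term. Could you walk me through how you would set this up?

Start with wild-type practice cultures now, because redifferentiation is the step most likely to need work. Order collagenase P, soybean trypsin inhibitor, Advanced DMEM/F12, B27, nicotinamide, Y-27632 and anything below that isn't in your box.

- With someone experienced, digest minced pancreas in about 0.5 mg/mL collagenase with trypsin inhibitor for 15 to 20 minutes at 37°C. Strain at 100 µm and embed in ice-cold Matrigel.
- Expand in base medium (Advanced DMEM/F12, B27, HEPES, GlutaMAX, 1 mM N-acetylcysteine) with EGF (50 ng/mL), R-spondin (500 ng/mL), CHIR-99021 (4 µM), A83-01 (0.5 µM) and CP-673451 (0.25 µM). Split from day 7, adding 10 µM Y-27632 at plating.
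- Pilot eight days in base without growth factors, using nicotinamide (1 mM), CHIR-99021 (4 µM), DAPT (5 µM), CP-673451 (0.25 µM) and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Include dexamethasone (10 µM) and the IGF1R inhibitor picropodophyllin (0.2 µM) for days 0 to 4 only, since they start redifferentiation but hinder later maturation. Confirm this timing against continuous exposure by Cpa1 and amylase, as Krt19 falls either way. Expect partial recovery. If induction is weak, try earlier passages or MEK inhibition.
- Give floxed organoids 0.5 to 1 µM 4-hydroxytamoxifen for 48 hours, confirm deletion by PCR, then induce promptly, before undeleted cells can take over. Aim for three mice, with vehicle and treated Cre-negative controls.
- Measure Ptf1a, Cpa1, amylase and Krt19 for identity, and Sec61a1 and Dnajb9 as Xbp1 targets, at days 0, 4 and 8. Track viability, since cell death can mimic failed differentiation.

Check the Cre driver first, as an acinar promoter may switch off in organoids. Allow six weeks from isolation to qPCR, and book electron microscopy now so you can fix day 8 sister wells in the facility's glutaraldehyde fixative.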